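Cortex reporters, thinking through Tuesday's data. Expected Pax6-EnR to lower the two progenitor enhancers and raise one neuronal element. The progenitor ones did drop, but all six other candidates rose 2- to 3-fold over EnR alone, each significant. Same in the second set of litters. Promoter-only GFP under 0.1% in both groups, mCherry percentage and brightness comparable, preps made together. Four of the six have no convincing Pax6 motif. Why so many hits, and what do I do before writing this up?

My best bet is that the six hits are one background effect. An EnR fusion can lift even unrelated enhancers a few-fold, and EnR alone doesn't control for that. The cause is uncertain:

- Pax6-EnR may push progenitors to differentiate, so progenitor enhancers fall and anything active in neurons rises, motif or not.
- The fusion may boost reporter expression broadly. Promoter-only GFP is too near the floor to exclude that.
- EnR alone may depress the reporters, inflating every ratio. If it falls below empty expression vector while the fusion matches it, I need a better baseline, ideally a DNA-binding-dead fusion.

Comparable mCherry, matched preps and repeat litters make delivery an unlikely cause.

Before writing, I need my own background estimate: one or more enhancers from unrelated cortical cell types, in the same backbone, with countable signal and not controlled by Pax6. I'll run them beside the candidates with empty vector, EnR and fusion, in at least three litters across two experiments. A candidate is specifically upregulated only if its fold change clearly exceeds the reference's both times.

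Meanwhile I'll replot Tuesday's files for GFP brightness among positives, since more cells at the same brightness would fit a fate shift. I'll also stain for Sox2, Tbr2 and Tuj1. If neurons increase but the GFP-positive fraction within each cell type holds, composition explains it.

Anything beating the reference earns an earlier harvest, around 12 to 18 hours, and motif mutation where possible. If staining is ambiguous, I'll restrict the fusion to postmitotic cells with a NeuroD1 promoter. For now, I can report the progenitor drops, but can't call any rise specific, even the expected one. Those matching the reference get reported as indistinguishable from background, whatever their p-values.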